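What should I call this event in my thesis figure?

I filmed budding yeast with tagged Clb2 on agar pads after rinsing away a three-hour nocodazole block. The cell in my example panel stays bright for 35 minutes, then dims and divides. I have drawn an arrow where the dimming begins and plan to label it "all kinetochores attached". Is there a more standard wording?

Write "onset of Clb2 degradation (APC/C activation)", and say in the legend that attachment was not measured and slippage may predominate. After such a block, half or more of the cells that clear Clb2 can begin while Mad2 still marks kinetochores. Rinsing may even encourage this, because the last few unattached kinetochores probably sustain a weaker arrest. Your cell's pause and division fit either outcome. To claim satisfaction, image Mad2 in a second colour and show that its localization was already back at G1 levels at the arrow.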